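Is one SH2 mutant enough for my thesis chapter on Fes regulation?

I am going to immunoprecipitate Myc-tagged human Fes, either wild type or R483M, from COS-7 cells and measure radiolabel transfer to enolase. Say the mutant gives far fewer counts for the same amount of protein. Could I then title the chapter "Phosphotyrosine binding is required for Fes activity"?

Mutating the pocket arginine and blaming lost binding is standard, but it assumes that nothing else changes. R483M also shifts G463 and E469 amide signals in the isolated, ligand-free Fes SH2 domain, and both residues belong to the surface that activates the kinase. Which change explains the mutant's poor activity remains an open question.

To see the reach of the mutation, label both SH2 domains with ¹⁵N, run matched ¹H-¹⁵N HSQCs without ligand, and project the residue-level differences onto the active-state interface.

For the evidence your title depends on, switch to purified enzymes, since immunoprecipitates can carry binding partners. Assay equal amounts of wild type, R483M and the interface mutant G463V, matched for activation-loop phosphorylation. Record initial rates on a short unprimed peptide, plus and minus a separate SH2-binding phosphopeptide that isn't a substrate.

Should R483M trail wild type in the minus-ligand tubes, suspect a defect unrelated to binding and try another pocket substitution first. For now, title the chapter "R483M impairs Fes activity".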